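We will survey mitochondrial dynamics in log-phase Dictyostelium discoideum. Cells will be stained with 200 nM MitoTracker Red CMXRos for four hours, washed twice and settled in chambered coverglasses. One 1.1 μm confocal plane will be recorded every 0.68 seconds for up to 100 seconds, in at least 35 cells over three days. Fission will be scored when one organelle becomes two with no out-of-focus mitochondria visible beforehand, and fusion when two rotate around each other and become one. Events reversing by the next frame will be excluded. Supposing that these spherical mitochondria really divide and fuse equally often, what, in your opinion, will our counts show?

Let's start with what one optical slice can see. Our 1.1 μm plane is about as thick as a mitochondrion, so organelles will keep entering and leaving it. One rising beside another could resemble fission, and one slipping behind another could resemble fusion. To distort the balance, though, these mistakes would have to be both common and biased in one direction. Movement into and out of the plane should be symmetrical, and we sample every 0.68 seconds, reject splits preceded by out-of-focus neighbours and discard immediate reversals. Some false events will survive, but they should affect the absolute rates more than the ratio.

Next we should ask whether our two rules are equally strict. Fission needs a clear background, while fusion needs visible rotation, so each will miss some real events. For a twofold apparent imbalance, one rule would have to catch only half as large a share as the other. A modest difference is plausible, but with discrete, round organelles changing between one and two, we have no strong reason to expect that much. Scoring a few movies backwards would show how sensitive the counts are to those rules.

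Finally, illuminated CMXRos can damage mitochondria and favour fragmentation. That would have to develop within our 100-second recording, or persist from staining, and at modest laser power it is unlikely to dominate. An excess of fission late in the movies, or cells rounding up, would reveal it.

So we should expect roughly equal fission and fusion counts, with both occurring and no convincing difference between them. Being spherical does not imply excess fission, because fused pairs can simply round up again. We should report the rates as events scored per optical section per minute, since they will not be whole-cell totals.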